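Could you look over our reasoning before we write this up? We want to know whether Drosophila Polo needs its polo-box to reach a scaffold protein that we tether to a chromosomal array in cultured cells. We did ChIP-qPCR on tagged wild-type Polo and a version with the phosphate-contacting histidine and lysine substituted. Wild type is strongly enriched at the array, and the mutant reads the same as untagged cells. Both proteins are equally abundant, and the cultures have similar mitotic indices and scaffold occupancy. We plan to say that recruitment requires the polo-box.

Your reading is sound. Mutants of those two pincer residues cause trouble when they leave substantial signal and someone takes the remainder as evidence of another pathway. Yeast Cdc5 at cohesin behaves that way, and it takes a mutation in the peptide-binding cleft to reveal the full dependence. Your mutant is already at the untagged level, so there is no remainder to explain and no need for a stronger allele.

Finish the analysis in the ordinary way. For each amplicon, use ChIP/input values to calculate (mutant − untagged)/(wild type − untagged). Plot independent cultures separately and give the uncertainty, so readers can see how small a residual signal you could have detected. Put the immunoblot, mitotic indices and scaffold occupancy beside that plot, since they rule out the simplest alternative explanations.

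Then state that recruitment to this array requires the phosphate-binding residues of the polo-box. If you later want to identify the docking sites, replace candidate serines and threonines on the scaffold with alanine. Your present claim can go ahead as planned.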